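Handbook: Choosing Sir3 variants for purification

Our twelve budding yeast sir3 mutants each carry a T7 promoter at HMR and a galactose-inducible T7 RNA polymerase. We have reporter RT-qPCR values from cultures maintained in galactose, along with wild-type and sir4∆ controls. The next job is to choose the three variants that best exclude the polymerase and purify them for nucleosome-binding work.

1. Remeasure before choosing. Silenced chromatin leaks during prolonged polymerase exposure, so hundredfold protection can look merely severalfold, blurring strong and weak variants.
2. Grow fresh cultures in 2% raffinose, from stocks kept off galactose, to avoid earlier exposure.
3. Sample, add galactose to 2%, and resample at 0.5, 1, 2, 4 and 8 hours, because the best timing depends on the construct.
4. Divide normalized sir4∆ reporter RNA by each strain's value. Rank variants at one early time, usually two hours, when sir4∆ is strong and wild type remains near baseline.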